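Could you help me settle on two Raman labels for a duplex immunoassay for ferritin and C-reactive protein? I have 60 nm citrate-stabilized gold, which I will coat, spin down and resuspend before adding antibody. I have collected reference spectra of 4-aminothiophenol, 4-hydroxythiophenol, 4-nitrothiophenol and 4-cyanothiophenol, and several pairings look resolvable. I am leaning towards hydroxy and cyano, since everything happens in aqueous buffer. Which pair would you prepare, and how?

Prepare nitro and cyano. Hydroxy sounds suited to water, but it is likely to precipitate your gold. These particles repel each other through negative charge, which weakens as thiol displaces citrate. Electron-withdrawing substituents preserve more of that charge, whereas polarity alone gives no protection.

Rank your compounds by the Hammett constant σp before comparing spectra: nitro is 0.78, cyano 0.66, hydroxy −0.37 and amino −0.66. Expect trouble below roughly −0.2, although that boundary rests on limited evidence and may move with dose, pH or particle size. Your top two have well-separated bands, at 1336 and 2225 cm⁻¹ respectively.

For each fresh batch, buffer 1 mL of colloid (2.6 × 10¹⁰ particles) to 2 mM borate, pH 8.5. Add 2 µL of 2 mM reporter in acetonitrile, vortex and rotate for five minutes. Spin for ten minutes at about 5,500 rpm, adjusted for your rotor, and resuspend in 1 mL of 2 mM borate.

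Add antibody only if the suspension stays red and its absorbance near 539 nm matches identically handled uncoated gold.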